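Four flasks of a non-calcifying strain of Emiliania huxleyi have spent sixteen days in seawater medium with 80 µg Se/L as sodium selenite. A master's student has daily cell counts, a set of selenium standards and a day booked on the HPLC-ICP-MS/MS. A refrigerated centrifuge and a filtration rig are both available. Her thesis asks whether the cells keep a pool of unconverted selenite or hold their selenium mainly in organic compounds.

**Question 1. Why could cells rinsed in ordinary saline give her the wrong answer?**

They bring outside selenite into the extract, both in leftover medium and on their surfaces. Saline thins out the medium but may not release what is attached. The instrument cannot tell where selenite came from, so she could report an internal pool that is largely external, along with too small an organic share.

**Question 2. How should she get from flask to frozen sample?**

What matters most is to use the centrifuge, wash three times and include phosphate each time. Cells collected on glass fiber can carry several times as much selenite even after washing. Repeated washes remove much of the carryover, and phosphate removes more, probably through competition for surface sites, with little loss of organic selenium.

She first ices a wash of 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, omitting calcium and magnesium because their phosphates can precipitate. Keeping all spins at 4 °C, she pellets the culture for 20 minutes at 5,700 × g. She suspends the cells in the wash in a 5 mL tube, spins for 10 minutes at 3,800 × g and removes the supernatant. After two more identical washes, she immediately freezes the pellet in liquid nitrogen.

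**Question 3. What would show that the preparation succeeded, and what may she claim?**

The evidence must come from extracts, since attached selenite can be missing from a final rinse. The recipe is supported for very few species and is untested on calcified cells, so she should check her own strain. She splits pooled culture six ways, for one, two or three washes with or without phosphate, and quantifies the peaks per cell, using standard addition for selenite.

Success means that selenite settles at a steady value while organic peaks are maintained. Continued decline warrants an extra wash. Shrinking organic peaks point to leakage or cell loss, so she would alter salinity or centrifugal force. She may claim only putative, wash-resistant selenite, because matching retention time does not establish identity and surviving washes does not establish location.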